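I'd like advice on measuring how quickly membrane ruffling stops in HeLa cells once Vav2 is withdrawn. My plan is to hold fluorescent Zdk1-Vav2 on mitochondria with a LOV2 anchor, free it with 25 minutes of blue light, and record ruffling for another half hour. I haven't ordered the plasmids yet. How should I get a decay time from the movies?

Most people would average all cells from the moment the light goes off, but that includes any whose Vav2 stays cytosolic. Order NTOM20-CCL-moxBFP-CCL-LOV2, since informal experience suggests plain TOM20-LOV2 retrieves GEF-H1 poorly. Even the moxBFP version retrieves GEF-H1 in only about half of U2OS cells after lengthy exposure, and your combination needs its own check. In each cell, confirm that cytosolic fluorescence drops toward its starting level while mitochondria brighten again. Fit the ruffling decay in those cells alone, and state how many you left out.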